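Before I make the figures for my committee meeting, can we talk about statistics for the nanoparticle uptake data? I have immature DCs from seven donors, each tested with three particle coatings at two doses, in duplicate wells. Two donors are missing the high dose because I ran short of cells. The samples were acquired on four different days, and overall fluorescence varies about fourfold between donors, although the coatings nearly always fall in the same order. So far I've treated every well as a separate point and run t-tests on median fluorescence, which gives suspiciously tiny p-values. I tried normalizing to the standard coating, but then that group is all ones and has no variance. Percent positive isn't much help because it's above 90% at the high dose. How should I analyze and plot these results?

Analyze log-transformed median fluorescence with donor as the unit of replication. Your p-values are unreliable because wells from one donor aren't independent: your n is seven, or five at the high dose.

1. Subtract each donor's no-particle background, take logs, and average the duplicates. Logs turn the fourfold donor differences into simple offsets, so you needn't normalize.
2. Fit a mixed model, which keeps the two incomplete donors. In R, use lmerTest with logMFI ~ coating * dose + (1|donor) + (1|donor:dose) + (1|donor:coating), or use Prism's mixed-effects analysis with both factors repeated. If each donor was acquired on one day, the donor term also absorbs day effects.
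3. Compare coatings with Tukey correction, separately by dose if the effects differ, and back-transform to fold changes with 95% confidence intervals.

Paired t-tests on the log values with Holm correction are a good simpler alternative. Avoid Wilcoxon tests here, since five pairs can never reach a two-sided p below 0.05.

For the main figure, plot fluorescence on a log axis with one panel per dose and lines connecting each donor across coatings, which shows off the consistent ranking. Beside it, plot fold changes and their intervals, with the standard coating as a reference line at one. Percent positive can go on a backup slide.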